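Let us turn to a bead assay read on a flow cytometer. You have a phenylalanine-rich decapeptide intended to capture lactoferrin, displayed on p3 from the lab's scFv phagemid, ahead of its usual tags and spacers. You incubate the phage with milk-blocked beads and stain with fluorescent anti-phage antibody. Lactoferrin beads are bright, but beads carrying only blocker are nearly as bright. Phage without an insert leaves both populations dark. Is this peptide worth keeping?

You cannot tell yet. A hydrophobic peptide and a long tagged linker can together bind blocked surfaces, and your empty phage never tests that combination. Rebuild the same peptide with only three alanines before p3, deleting the tags and any intervening amber codon. Titrate both versions at matched virion concentrations on both bead types, alongside each empty vector. If background drops and lactoferrin binding survives, keep the short construct. If background stays, investigate the beads and blocker. The evidence for this effect is narrow, so let your own comparison decide.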